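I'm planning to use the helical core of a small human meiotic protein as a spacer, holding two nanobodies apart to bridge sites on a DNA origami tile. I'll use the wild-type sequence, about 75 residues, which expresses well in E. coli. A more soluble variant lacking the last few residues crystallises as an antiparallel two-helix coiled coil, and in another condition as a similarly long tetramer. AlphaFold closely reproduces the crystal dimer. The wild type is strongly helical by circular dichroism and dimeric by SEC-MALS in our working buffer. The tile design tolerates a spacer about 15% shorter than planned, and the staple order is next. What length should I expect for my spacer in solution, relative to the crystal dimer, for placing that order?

A continuous helix of 75 residues would span about 11 nanometres, and an antiparallel pair would be roughly that long. But the crystals contain a shortened variant, while my spacer will be the wild type, so I need to ask what connects the two.

Circular dichroism shows helices without telling me whether they run straight or double back. SEC-MALS counts two chains, whatever their shape. AlphaFold looks reassuring, but it may have learned this very structure, and it readily draws long coiled coils. None of these measures the length in solution.

The deletion was useful for solubility, which suggests that it removed hydrophobic residues. In the wild type, those residues may pack somewhere and decide the fold. Simply adding them to the end of a rod would barely alter its length, and ordinary fraying should also fit within my 15% allowance. Bacterial expression and the working buffer worry me little, since the protein is helical and dimeric there.

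The crystallisation conditions also concentrated the protein, and one yielded a tetramer. Its similar length initially seems comforting, but it tells me that this sequence can bury a core between four helices. My wild type has only two chains. They could satisfy that same preference by each folding into a hairpin, making a four-helix bundle perhaps secured by the restored tips. That particle would be strongly helical, dimeric and about half as long. An extended dimer remains possible, but I would expect its spare hydrophobic surface and stickier ends to encourage tetramers, which I do not see.

My forecast is therefore a compact dimer a little over half the crystal length, around 6 nanometres, well outside the tile's tolerance. I am only moderately sure, perhaps two chances in three, because the hairpin is an inference. I would draft the layout for that length and hold the staple order for one SEC-SAXS measurement of the wild type in working buffer.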